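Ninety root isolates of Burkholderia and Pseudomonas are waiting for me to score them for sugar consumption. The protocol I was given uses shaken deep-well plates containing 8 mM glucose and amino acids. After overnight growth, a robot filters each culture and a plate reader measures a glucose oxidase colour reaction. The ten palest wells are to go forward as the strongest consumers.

A pale well could still contain most of its sugar carbon as gluconate, awaiting later use. This happens even without an annotated glucose dehydrogenase, and varies between colony variants, so neither genomes nor a fixed correction will help me.

I'll add a gluconate assay plate, check for 2-ketogluconate, and sample repeatedly, especially as glucose runs low. Totalling all three as S in mM, with sterile medium as S(0), I'll score carbon consumed as 6 × [S(0) − S(t)] mmol/L. Colour alone ranks only glucose disappearance.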